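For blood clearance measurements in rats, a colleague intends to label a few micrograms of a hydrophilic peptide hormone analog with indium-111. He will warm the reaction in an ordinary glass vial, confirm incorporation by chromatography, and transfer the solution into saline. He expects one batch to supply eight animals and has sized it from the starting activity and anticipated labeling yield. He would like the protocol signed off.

The protocol needs a measurement of how much activity leaves the vial, which chromatography of the solution cannot provide. In heated, mildly acidic technetium labeling of about 5 μg of peptide, ordinary glass can retain more than four fifths, even of a hydrophilic product. Adsorption to a finite stock of surface sites is the leading explanation. With indium and a different peptide, a similar loss is something to watch for.

Have him count the transferred liquid and the drained vial in a rehearsal at the intended volume and temperature. Transferred activity, corrected for decay and divided by starting activity, gives recovery. If it is high, his recipe stands.

If it is low, he should try silanized glass and somewhat more peptide, comparing his usual mass with three times as much in both vial types, in duplicate. Modest carrier benefits tumor uptake of a technetium PD-L1 tracer in mice, but the acceptable amount for his analog should come from biodistribution in rats. Sign off when measured recovery shows that the batch covers all eight animals.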